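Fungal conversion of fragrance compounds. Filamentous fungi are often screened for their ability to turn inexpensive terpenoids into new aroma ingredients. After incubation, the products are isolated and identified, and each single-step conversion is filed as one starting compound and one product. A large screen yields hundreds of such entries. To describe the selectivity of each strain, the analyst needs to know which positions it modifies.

Locate these positions by aligning each pair on its maximum common substructure (MCS) and marking changed bonding. Mappers are not interchangeable when co-reactants are missing. Given a hydroxylated ketone, RXNMapper may assign the original carbonyl oxygen to the new hydroxyl, implicating an untouched carbon. This probably explains its tendency to give about three times as many partly correct labels. LocalMapper, although also learned, is roughly level with MCS. Support for this ranking is limited to one database, so check hand-annotated fungal entries, keeping exact, partial and neighbour-only matches apart.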